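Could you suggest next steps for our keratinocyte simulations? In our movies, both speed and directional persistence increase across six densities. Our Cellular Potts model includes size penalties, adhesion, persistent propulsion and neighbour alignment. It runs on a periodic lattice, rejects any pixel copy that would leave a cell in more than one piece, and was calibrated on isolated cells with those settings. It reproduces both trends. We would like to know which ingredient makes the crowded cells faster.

The standard plan is to remove ingredients individually and compare the curves with experiment. Its weakness is that, where propelled cells are free to fragment, they can pass through each other and give a spurious speed-up. Your update rule already keeps every cell whole, however, and you calibrated with it active. That concern does not apply, so go ahead with the standard plan.

Start by setting alignment to zero at all six densities, since coordinated headings can truly raise speed. Restore it, remove adhesion, and then try removing both. Check isolated cells in each variant so that you can distinguish a general loss of motility from a loss of the density response.

Throughout, use the densities counted in your fields, discard equilibration, and measure displacement over about 50 Monte Carlo steps to suppress jitter. Compare persistence time and clustering alongside speed. Give local streams little weight, because many models produce them.

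If one removal abolishes the rise, your model depends on that ingredient. Excluding soluble signals in the real keratinocytes would still take experiments.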